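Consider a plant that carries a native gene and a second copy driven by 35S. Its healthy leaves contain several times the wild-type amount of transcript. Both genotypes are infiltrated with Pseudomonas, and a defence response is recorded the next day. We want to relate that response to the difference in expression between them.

Let N be native transcript and T transgenic transcript. Assuming equal N in both genotypes, overexpression is (N + T)/N = 1 + T/N.

Infection can raise N, pushing this ratio towards one. Within a day, T may also fall, hold or rise. Labs disagree for unknown reasons, so check your construct against mock leaves.

Since both terms can move, the healthy ratio may be too large or too small. Therefore measure total transcript in infiltrated leaves whenever you record the response, divide infected transgenic by infected wild type, and confirm with protein.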